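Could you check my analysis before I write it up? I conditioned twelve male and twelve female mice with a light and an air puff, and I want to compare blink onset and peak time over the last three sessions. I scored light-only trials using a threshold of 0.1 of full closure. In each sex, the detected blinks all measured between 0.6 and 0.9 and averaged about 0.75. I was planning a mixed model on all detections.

Your plan is sound. A 0.1 threshold causes trouble when one group learns poorly, so that small, randomly timed lid movements fill more of its detections and imitate bad timing. Trial amplitude then belongs in the model. Your smallest detection is 0.6, however, and the sexes match in size, so those movements are not in your data.

Go ahead with `latency ~ sex + factor(session) + (1|mouse) + (1|mouse:session)` on all detections, separately for onset and peak. Report each difference with its confidence interval, and read it directly as a comparison of timing.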